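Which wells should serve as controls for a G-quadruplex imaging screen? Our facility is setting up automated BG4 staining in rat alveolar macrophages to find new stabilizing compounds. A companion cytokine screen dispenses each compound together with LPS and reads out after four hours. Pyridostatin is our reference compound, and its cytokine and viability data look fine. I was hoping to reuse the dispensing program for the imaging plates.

The usual choice is to reuse the program and score everything against LPS-only wells, but that can make even your reference look dead. When LPS arrives with pyridostatin or ahead of it, the expected BG4 increase can disappear. Good cytokine data offer no reassurance, because co-treatment can suppress cytokines without brightening nuclei.

Switch off the LPS dispense for the wells you use to call hits. Make vehicle your negative control and pyridostatin alone your positive control, and test library compounds without stimulation too. Keep the cells, concentrations and four-hour incubation matched to the companion screen.

Your score is mean BG4 intensity per nucleus with compound, divided by the same measure with vehicle. Require pyridostatin to score clearly above one in three independent runs before screening.

Support for this LPS effect is narrow, being limited to one ligand in one mouse line. Check your rat cells on a trial plate carrying vehicle, pyridostatin, LPS and both agents. Finally, a hit in both screens still needs further work to link stabilization to its cytokine effect.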